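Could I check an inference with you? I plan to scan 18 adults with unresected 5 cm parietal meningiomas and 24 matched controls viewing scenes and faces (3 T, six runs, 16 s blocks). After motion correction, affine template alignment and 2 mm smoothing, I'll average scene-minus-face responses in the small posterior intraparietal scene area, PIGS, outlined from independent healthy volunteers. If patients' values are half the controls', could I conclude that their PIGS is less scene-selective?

Let's draw the tumour and the target to the same scale. A 5 cm sphere occupies roughly 65 ml, whereas PIGS is a patch of perhaps a centimetre across. A parietal meningioma pushes and compresses the cortex beneath it, and nearby sulci could plausibly move by 5 to 20 mm. Affine alignment stretches, shears and rotates the whole brain, so it cannot undo that local deformation, and 2 mm of smoothing barely bridges it.

How much displacement would we need? If we treat PIGS as a 10 mm sphere, a shift of only about 3.5 mm removes half its overlap with our outline. Controls have some mismatch too, but the patients' additional displacement could easily exceed that. We would then be averaging neighbouring cortex, white matter or even tumour, and a perfectly selective PIGS could read half strength or less. Because the outline comes from healthy brains, this loss falls systematically on patients.

We also need the vessels to report neural activity equally in both groups. Our scene-minus-face difference is probably a few tenths of a percent of the signal. Compression, oedema and altered perfusion can use up local vasodilatory reserve, shrinking both responses. If 0.8% and 0.4% become 0.4% and 0.2%, our difference halves while the preference remains twofold. That is plausible beside a mass this large. A vascular delay of a second or two matters much less against 16 s blocks.

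So we could not conclude that PIGS is less scene-selective. Displacement is the likeliest source of a lower value, with weakened vascular responses adding to it. We should locate PIGS in each person's native anatomy using separate runs, mask the tumour, and measure selectivity in held-out runs. We should also examine scene and face responses separately, compare hemispheres, and map vascular reactivity with breath-holding or carbon dioxide before attributing any remaining deficit to neurons.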